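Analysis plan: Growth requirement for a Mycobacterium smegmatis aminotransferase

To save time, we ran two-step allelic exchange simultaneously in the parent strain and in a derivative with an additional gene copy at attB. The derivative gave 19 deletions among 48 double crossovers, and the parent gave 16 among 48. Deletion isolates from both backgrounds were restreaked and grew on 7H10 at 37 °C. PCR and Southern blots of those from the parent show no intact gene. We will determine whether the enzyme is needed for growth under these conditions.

Allelic exchange counts record which mutants arise, compete with their siblings and survive sucrose, so a mutant can be missing from them and still be able to grow. This matters when deletions appear only in a strain with a second copy. In that event, one must try replacing the integrated copy with an empty vector before claiming essentiality.

Here the parent itself readily yielded deletions, and those isolates grow with no intact copy. Their viability has been observed directly, and exchanging vectors would only supply a null that we already have. We will therefore use the standard analysis.

We will report deletions over total double crossovers for each background, together with the genotyping, and classify the gene as dispensable on 7H10 at 37 °C. We will then compare growth curves of independent nulls with those of the parent, since a dispensable gene can still affect growth rate. Any defect will be tested by complementation. The conclusion will be limited to the medium and temperature used.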